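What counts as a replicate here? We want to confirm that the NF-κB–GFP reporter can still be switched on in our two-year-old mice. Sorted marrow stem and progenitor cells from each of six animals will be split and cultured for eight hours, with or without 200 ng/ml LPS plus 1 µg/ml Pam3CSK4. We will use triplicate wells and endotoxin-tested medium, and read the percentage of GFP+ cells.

Best answer: Stray endotoxin in the controls would be most people's concern, but you are using tested medium. A percentage can also deceive when it reflects a long-running balance of gains and losses. Surface CD16a on tumour immune cells, for instance, can fall under a drug that blocks its shedding, probably because other routes of turnover shift. Likewise, fewer old blood stem cells can be green despite higher basal signaling, possibly because weak activity is invisible and activated cells differentiate out of the gate.

You, however, are applying a strong, brief stimulus to matched aliquots. A clear rise over the untreated aliquot means that the reporter switched on, and percent positive is the standard readout for that.

So keep it, and treat the mouse as the replicate. Average each triplicate, subtract untreated from stimulated, and report the mean of the six paired differences with its confidence interval.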